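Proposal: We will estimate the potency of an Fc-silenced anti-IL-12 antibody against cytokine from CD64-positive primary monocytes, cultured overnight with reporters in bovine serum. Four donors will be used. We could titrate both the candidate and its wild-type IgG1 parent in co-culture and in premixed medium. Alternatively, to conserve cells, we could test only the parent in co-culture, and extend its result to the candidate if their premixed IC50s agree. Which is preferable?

Review: The shortcut treats agreement against a prebound target as agreement against an active source. Continuous release next to responding cells is probably the tougher challenge, and can separate inhibitors that grip the source from those that drift free.

Only the parent can grip monocyte CD64, so its result could flatter the candidate considerably.

With IL-23 and THP-1 cells, wild-type IgG1 stays around its soluble IC50, apparently rescued by anchoring, while a silenced version needs roughly tenfold more. I can only suspect this for IL-12 and monocytes, and your first design would settle it. Choose that one. Allow for a candidate IC50 of 5 to 20 times baseline, begin dilutions about 100-fold above the upper estimate, and report each antibody's shift for every donor.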